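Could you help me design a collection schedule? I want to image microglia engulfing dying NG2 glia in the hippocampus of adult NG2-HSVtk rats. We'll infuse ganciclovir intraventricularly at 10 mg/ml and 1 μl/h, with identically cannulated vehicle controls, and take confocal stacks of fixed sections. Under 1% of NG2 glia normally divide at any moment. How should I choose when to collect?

Surgery itself stirs up microglia, but your cannulated controls account for that.

What governs your timing is that the dying cells have neighbors that respond to their loss. Where only dividing cells can be killed, and gaps prompt division, an expected trickle of deaths can become a short burst that exhausts the population.

NG2 glia fill gaps in this way, and with ganciclovir always present, the ones that respond probably die next. If you waited a week for a slowly dividing population to accumulate casualties, you could find only leftover debris, and wrongly decide that microglia seldom engulf whole cells.

At your 240 μg a day, about 85% of hippocampal NG2 glia can be gone by 24 hours and over 99% by 48. Put most of your animals inside the first day, perhaps at 8, 16 and 24 hours, and keep 48 hours as the depleted reference. Not every lab sees this pace, and the one-day loss is highly variable, so pilot those times first. Count intact cells bearing both NG2 and Olig2, since debris also stains for NG2, and do your main imaging where that count is falling fastest.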